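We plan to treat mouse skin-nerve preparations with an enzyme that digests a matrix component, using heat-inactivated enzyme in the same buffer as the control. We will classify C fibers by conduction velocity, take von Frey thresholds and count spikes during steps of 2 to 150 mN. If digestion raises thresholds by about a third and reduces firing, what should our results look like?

Buffer effects need not trouble you, since the control shares the buffer.

Look instead at the size of your predicted change relative to the divisions of your scale. A shift smaller than one division registers only in those values that happen to cross a boundary.

You predict a 1.3-fold rise, and adjacent filaments are roughly 1.5- to 2.5-fold apart. Some fibers will move up a filament, while many will not. Expect fewer spikes, quite possibly with identical median thresholds, which would seem to refute half of a correct hypothesis.

Such a tie would not show that threshold was spared. To test your prediction, drive a feedback-controlled probe smoothly from 0 to 100 mN over 10 seconds and read the force at the first spike. Indirect evidence suggests that this gives you a better chance of seeing the rise. Keep tip and rate identical between groups, and check whether the threshold ratio's confidence interval excludes 1, your predicted 1.3, or neither.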